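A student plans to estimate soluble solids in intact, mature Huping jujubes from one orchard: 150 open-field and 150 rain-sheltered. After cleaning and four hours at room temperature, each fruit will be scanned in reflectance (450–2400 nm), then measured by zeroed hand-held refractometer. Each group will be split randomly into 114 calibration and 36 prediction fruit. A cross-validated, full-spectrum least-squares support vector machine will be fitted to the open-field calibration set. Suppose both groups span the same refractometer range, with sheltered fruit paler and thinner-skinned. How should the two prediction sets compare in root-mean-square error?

The main thing I would consider is that the model only ever sees open-field fruit. Reflectance senses sugar indirectly, through weak absorption features superimposed on much larger effects of water, pigment and scattering. Paler skin changes the visible region, while thinner skin changes scattering and how much flesh the light samples, including in the near infrared.

To matter, those shifts need only be comparable to the small spectral differences caused by sugar, and a visible colour difference is likely to exceed that. A full-spectrum model will also use any link between colour and sweetness in open-field fruit, which may not hold under shelters. Matching refractometer ranges removes extrapolation in sugar content, but the sheltered spectra can still lie outside the calibration set. Cross-validation within open-field fruit cannot reveal this.

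You should therefore expect a clearly higher root-mean-square error for the 36 sheltered fruit, probably with systematic bias, while the open-field error stays near the cross-validation value. The size of the gap and the direction of the bias need measuring. Have the student report bias and slope for each set, then use the 114 sheltered calibration fruit to build a pooled or separate model and test it on the same prediction sets.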